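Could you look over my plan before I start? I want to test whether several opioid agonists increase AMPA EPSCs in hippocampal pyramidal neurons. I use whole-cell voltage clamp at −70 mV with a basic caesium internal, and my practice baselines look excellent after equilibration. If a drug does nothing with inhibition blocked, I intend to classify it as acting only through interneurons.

You could misclassify a directly acting drug. During equilibration, polyamines wash out and EPSCs can more than double, obscuring enhancement by δ agonists or tianeptine, which apparently remove postsynaptic polyamine block even with inhibition silenced.

Put 100 µM spermine in your internal, even at −70 mV. Confirm that amplitudes stay flat from break-in for fifteen minutes before dosing. Experience differs across labs, so check against interleaved cells lacking spermine. Direct µ enhancement remains controversial, so also compare field responses with and without GABA-A blockade. Losing the effect under blockade would favour your interneuron explanation.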